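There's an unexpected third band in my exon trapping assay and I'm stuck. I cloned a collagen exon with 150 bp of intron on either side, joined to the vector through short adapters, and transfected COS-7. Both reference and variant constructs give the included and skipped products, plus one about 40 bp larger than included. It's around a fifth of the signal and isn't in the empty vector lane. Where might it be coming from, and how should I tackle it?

My best bet is a heteroduplex of the included and skipped products, which migrates slowly and would be absent from empty vector. Check in this order:

1. Dilute the PCR tenfold into fresh mix and run three cycles, or use a denaturing gel. A heteroduplex will fade or vanish, and fewer cycles should limit it.
2. If it persists, clone and sequence the band. Extra sequence continuous with the exon indicates a cryptic site in the flanking intron. Longer native flanks may suppress it, but check whether patient or tissue RNA uses it too.
3. If the extra sequence maps to an adapter junction, cloning probably created a splice site, so rebuild seamlessly.

For quantification, fluorescent PCR with denaturing capillary electrophoresis removes heteroduplexes and sizes any real third product.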